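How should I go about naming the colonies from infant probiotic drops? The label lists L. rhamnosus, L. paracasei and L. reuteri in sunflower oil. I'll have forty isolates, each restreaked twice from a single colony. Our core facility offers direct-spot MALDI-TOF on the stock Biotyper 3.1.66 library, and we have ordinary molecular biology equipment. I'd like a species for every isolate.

Oil can clump cells into mixed colonies, but two restreaks should take care of that.

What matters more is that your list includes near relatives, and the fast method picks whichever reference looks most similar. Under those conditions one species can repeatedly receive another's name, perhaps because slight profile differences get lost in sample variation. Here your L. rhamnosus is the vulnerable one, and taking every name literally could add a fourth species that isn't in the bottle.

Use the facility, but read name and score together. On that library, a directly spotted probiotic called L. zeae at 1.7–2.0 is most likely L. rhamnosus, even though the latter has plenty of entries of its own. Calls of L. rhamnosus and L. paracasei are generally dependable.

Send weak L. zeae isolates first to an L. rhamnosus PCR known to exclude L. zeae and L. casei. Use both of those and L. paracasei as negative controls, and an authentic L. rhamnosus as the positive. Back up each positive with an independent assay before changing its name.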